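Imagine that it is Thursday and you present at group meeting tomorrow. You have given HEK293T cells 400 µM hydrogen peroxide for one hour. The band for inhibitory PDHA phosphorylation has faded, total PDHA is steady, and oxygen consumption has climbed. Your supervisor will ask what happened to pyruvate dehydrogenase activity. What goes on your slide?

Write that activity is unmeasured and has most likely dropped. This enzyme has a second brake: peroxide reversibly oxidizes three cysteines in its DLAT subunit, and that brake can hold after the phosphate comes off. Your oxygen trace can fool you too, because burning glutamine can lift it. Not every lab sees this pattern, so test it yourself. Isolate mitochondria with phosphatase inhibitors, keep out reductants that would release the second brake, and compare activity per unit protein with untreated cells. Then rerun respiration with and without a glutaminase blocker.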